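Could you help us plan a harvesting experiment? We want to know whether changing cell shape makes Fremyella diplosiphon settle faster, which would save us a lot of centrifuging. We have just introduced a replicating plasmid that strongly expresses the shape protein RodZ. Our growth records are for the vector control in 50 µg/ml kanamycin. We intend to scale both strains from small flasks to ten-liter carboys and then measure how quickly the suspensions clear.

Settle the kanamycin level before scaling up, because lysis could ruin the carboys or masquerade as settling. A strain overproducing a shape protein may sustain only a tenth of the control's dose. RodZ's threshold needs checking, so hold stocks around 3 µg/ml while testing serial halvings from 50 to 1.6. Transfer repeatedly, watching centrifuged samples for pink or blue supernatant, since a starter flask can briefly tolerate about fourfold too much. Pick a lysis-free dose that preserves the plasmid, verify extra RodZ by immunoblot, and run both settling cultures at that concentration.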